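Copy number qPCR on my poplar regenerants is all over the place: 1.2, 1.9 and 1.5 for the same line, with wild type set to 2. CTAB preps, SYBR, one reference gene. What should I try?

Clean up the DNA first, since CTAB carryover and poplar phenolics can affect the two assays unequally, and your whole spread is only about 0.7 cycles. Treat with RNase, column purify, and run about 10 ng per well in quadruplicate, with identically prepared wild type on every plate.

Run a fourfold dilution series of this line and wild type. A target minus reference Cq that shifts with dilution indicates inhibition or mismatched efficiencies. Redesign primers if clean DNA doesn't give single melt peaks and similar efficiencies of 90 to 110%. Add a second reference on another chromosome, checking for poplar's many duplicated genes.

If each extract repeats tightly but different leaves disagree, suspect a chimera and regenerate again. If one versus two copies remains ambiguous, use digital PCR.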